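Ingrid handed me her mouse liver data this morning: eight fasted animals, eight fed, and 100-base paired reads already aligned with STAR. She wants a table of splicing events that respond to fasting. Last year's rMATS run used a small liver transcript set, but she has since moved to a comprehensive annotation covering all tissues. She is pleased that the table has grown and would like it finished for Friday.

The mice haven't changed, so why is the table longer? rMATS makes candidate events from annotated isoforms, and it now has brain and testis forms to work with. Some extra calls will be real. Others may describe structures liver never makes, probably by picking up reads from overlapping transcripts.

My first impulse is to demand P < 0.001, but that only asks whether counts shifted. An absent structure can pass. Reverting to the small set could lose real events.

I'll run her BAM files against both the comprehensive annotation and isoforms supported in either fasted or fed liver. Then I'll match coordinates, allowing inclusion and skipping labels to swap, and flag the comprehensive-only calls.

The important job is verifying each path separately. Lacking long reads, I'll pool all sixteen mice and require split reads at every defining junction. A summed inclusion count could conceal an empty one.

This filter hasn't been validated, so Ingrid gets the unsupported fraction for each annotation at several minimum read counts, plus RT-PCR on her favorites.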